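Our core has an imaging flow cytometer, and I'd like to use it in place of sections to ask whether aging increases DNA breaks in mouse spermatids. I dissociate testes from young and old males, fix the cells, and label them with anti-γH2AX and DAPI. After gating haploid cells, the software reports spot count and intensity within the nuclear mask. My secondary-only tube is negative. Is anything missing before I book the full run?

Add an acrosome channel. The acrosome stays attached to the nucleus after dissociation, and your instrument's flat images can place it over chromatin. If anti-γH2AX binds there, the software will call that damage. Such binding is only suspected, and labs differ over whether round spermatids show it, so run a pilot. A secondary-only tube lacks the very antibody in question, and positive sex bodies wouldn't prove specificity either.

Label cells from young males with peanut agglutinin in a spectrally distant color, using single stains for compensation. Group them by nuclear and acrosomal shape, then see whether γH2AX follows the granule, cap or ridge. Verify apparent overlap in confocal stacks.

For groups free of overlap, retain your nuclear mask. For the others, subtract the acrosome mask enlarged by the measured blur. Cells whose acrosome covers the nucleus are unscorable, so report their share at each age, along with masked and unmasked results.

Compare equivalent developmental groups, since elongating spermatids normally contain real γH2AX. Corroborate any age effect using a different γH2AX antibody and a comet assay.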